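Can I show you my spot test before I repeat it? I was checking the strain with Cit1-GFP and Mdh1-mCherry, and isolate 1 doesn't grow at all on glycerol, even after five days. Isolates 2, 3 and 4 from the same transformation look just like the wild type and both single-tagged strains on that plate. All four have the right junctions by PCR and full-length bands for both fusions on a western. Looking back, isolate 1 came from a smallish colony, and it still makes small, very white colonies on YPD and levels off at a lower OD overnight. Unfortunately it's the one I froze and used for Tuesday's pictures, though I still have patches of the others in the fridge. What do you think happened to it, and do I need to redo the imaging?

Isolate 1 is almost certainly a petite, having lost or damaged its mitochondrial DNA, which is common after transformation. Small white colonies, low yield and no growth on glycerol all fit, and the three healthy siblings argue against a tag problem.

Yes, redo Tuesday's imaging, because petites have altered mitochondrial morphology, protein import and TCA enzyme expression. Streak isolates 2, 3 and 4 on glycerol now, freeze fresh stocks from healthy colonies and retire the old vial. Image at least two isolates, growing them in your usual imaging medium.

You needn't repeat the spot test before moving on. If you want confirmation, cross isolate 1 to a rho-zero tester. Diploids that still fail on glycerol place the defect in its mitochondrial DNA.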